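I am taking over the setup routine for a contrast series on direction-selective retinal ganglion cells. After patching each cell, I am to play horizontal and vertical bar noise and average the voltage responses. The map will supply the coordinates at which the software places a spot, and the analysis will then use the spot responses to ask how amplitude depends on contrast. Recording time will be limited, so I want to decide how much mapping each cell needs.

Getting the center coordinates right comes first, so I'll fit the spatial profile at the response peak for each bar orientation and confirm that both halves of the recording agree. If I were explaining direction selectivity, I would map individual inputs, because in simulated ganglion cells their size and surround differences can produce it without marking the voltage map. Here the map only tells me where to put a spot, and those hidden differences cannot change that answer. I'll use the ordinary voltage map, center the spot and run the contrasts.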